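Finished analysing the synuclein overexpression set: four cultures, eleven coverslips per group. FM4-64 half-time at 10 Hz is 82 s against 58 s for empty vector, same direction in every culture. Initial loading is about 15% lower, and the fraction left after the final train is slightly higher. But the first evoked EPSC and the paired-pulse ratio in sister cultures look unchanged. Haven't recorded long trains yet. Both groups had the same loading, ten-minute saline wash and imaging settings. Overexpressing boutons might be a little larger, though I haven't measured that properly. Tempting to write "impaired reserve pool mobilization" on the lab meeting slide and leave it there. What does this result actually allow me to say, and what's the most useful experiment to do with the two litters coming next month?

I can say that overexpression slows FM4-64 destaining at 10 Hz, with half-times about 40% longer and the same direction in all four cultures. The unchanged first EPSC and paired-pulse ratio argue against altered initial release probability. Lower loading hints at a smaller recycling pool, but I haven't isolated the reserve pool, and slower replenishment or less dye escaping per fusion could also slow the curve. In plain saline, FM4-64 can be retrieved before it leaves the membrane, and synuclein could change how much stays behind.

The slide should read "Synuclein slows FM4-64 destaining during sustained stimulation", with mobilization as a hypothesis. First I'll check that the difference survives subtracting the final residual, and measure bouton size in the existing images.

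I'll use both litters for vGlut1-pHluorin imaging, which avoids dye escape and separates pool size from rate. I'll give 40 pulses at 20 Hz to estimate the readily releasable pool, allow recovery, then stimulate at 10 Hz to a plateau (about 1,200 to 1,800 pulses) in 1 µM bafilomycin. Finishing with 50 mM ammonium chloride reveals the total pool.

A slower rise to the same plateau would support impaired mobilization, while a lower plateau with unchanged kinetics would mean a smaller recycling fraction. If both are normal, dye escape becomes the suspect. On spare coverslips, I'll see whether the gap closes with the scavenger Advasep-7 (1 mM) flowing throughout destaining. Evidence for its benefit is mixed, so I'll check clearance too: with scavenger, the faster-dissociating FM2-10 should destain no faster than FM4-64.

If the reporter isn't ready, I'll record EPSCs during 10 Hz trains of 90 seconds, looking for deeper late depression and slower recovery.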